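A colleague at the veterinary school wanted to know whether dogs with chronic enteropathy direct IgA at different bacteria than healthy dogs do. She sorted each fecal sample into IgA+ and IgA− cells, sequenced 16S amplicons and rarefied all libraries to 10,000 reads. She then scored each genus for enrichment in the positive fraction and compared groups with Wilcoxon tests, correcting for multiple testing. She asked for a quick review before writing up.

The analysis omits one variable that could change its conclusions: how far apart each dog's two libraries were in raw depth. Enrichment scores can still track that gap after both are cut to 10,000 reads, and a Wilcoxon test cannot tell it from disease. Support for this effect is limited, so she should measure it in these dogs.

She should retrieve the original totals, add rel_depth = log2(IgA+ reads / IgA− reads) to her metadata, and view it by health status and batch. Little overlap between sick and healthy dogs would mean resequencing or acknowledging confounding.

Otherwise, she should test rel_depth and batch by PERMANOVA on Euclidean distances between score profiles, entering disease last and shuffling within batches. The Wilcoxon tests should give way to score ~ disease + rel_depth + batch + age + sex, with false discovery rate control and bootstrap intervals.

A genus whose effect disappears once rel_depth enters is doubtful. However, inflamed intestines may really yield more coated cells, so she should check the ratio against her sorting records and publish both sets of estimates.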